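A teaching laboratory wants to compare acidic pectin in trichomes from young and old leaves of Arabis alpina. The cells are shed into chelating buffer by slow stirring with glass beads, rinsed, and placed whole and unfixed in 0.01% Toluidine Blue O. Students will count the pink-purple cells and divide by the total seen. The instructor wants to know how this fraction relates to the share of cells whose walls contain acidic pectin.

A cell looks pink-purple only if it contains acidic pectin and enough dye has reached that pectin. Let P be the share containing pectin, and A(t) the share of those cells sufficiently penetrated by time t. The counted fraction is then F(t) = P × A(t), which estimates P only when A is near one.

Handling affects A. For vortexed Arabidopsis trichomes it is high within five minutes, probably because injury admits dye. For gently stirred ones it is still low then, and high after about an hour. An early count of stirred cells thus mostly reflects access. Comparing young with old leaves does not cancel A, because the two may differ in fragility. Discarding pale cells does not help either, as it keeps mainly the readily penetrated ones.

It follows that the class should stir both samples alike and wait until F stops rising. Begin with 60 minutes in darkness at room temperature. That figure rests on qualitative evidence from another species, so the instructor should measure F for both leaf ages at 5, 30, 60 and 120 minutes, and set one time that lies on both plateaus.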